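An attachment that survives preparation may give way once liquid arrives, leaving us to measure an arrangement that no longer exists.

Surface chemists meet this when depositing ionic liquids on thin carbon coatings to study wetting. The coating is complete at the outset, but large doses can push it aside, so that droplets supposedly on carbon rest on the support beneath. Only inspection afterwards reveals the change.

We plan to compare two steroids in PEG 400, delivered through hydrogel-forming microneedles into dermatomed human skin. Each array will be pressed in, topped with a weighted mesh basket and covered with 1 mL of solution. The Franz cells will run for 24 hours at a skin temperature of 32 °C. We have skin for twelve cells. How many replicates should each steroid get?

Like the carbon, the array is positioned dry and trusted to stay put when wet. On pig skin, arrays under loose weights can come out before swelling, and we should suspect the same here. Swelling needs water from the skin, so a lifted array delivers nothing. Such zeros would lower the means and could reverse the ranking, however many replicates we ran.

The chemists can reduce their dose, but we need the backing flooded, so we must restrain the array before allocating cells.

1. Surround it with a 0.5 mm steel spacer, leaving room to swell, and press it in for 30 seconds.
2. Replace the basket with a rigid open grid, clamp the whole stack, and then add the solution.
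3. Pilot two cells, looking for swollen, embedded needles at 24 hours.
4. If they hold, assign four cells to each steroid and one to each needle-free control, and inspect every array on dismantling.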